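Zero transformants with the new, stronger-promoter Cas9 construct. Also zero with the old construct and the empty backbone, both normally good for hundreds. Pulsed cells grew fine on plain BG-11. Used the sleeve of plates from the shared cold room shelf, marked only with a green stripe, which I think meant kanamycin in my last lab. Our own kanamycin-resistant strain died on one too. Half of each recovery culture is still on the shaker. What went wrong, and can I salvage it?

It's almost certainly the plates. Your kanamycin-resistant strain died on them and the empty backbone failed, while the pulsed cells grew on plain BG-11. The green stripe probably means another antibiotic here, or the batch has the wrong concentration or base medium. The spare recovery cultures have a good chance of rescuing the experiment.

Pour fresh BG-11 plates today with your usual kanamycin concentration, typically 25 to 50 µg/mL, adding it once the agar has cooled to about 55 °C. Pellet most of each culture gently, resuspend in a few hundred microliters, and plate 10% and 90% separately. Keep the remainder in dim light as a backup. Streak your resistant strain and wild type on the same batch, where only the resistant one should grow. If you plated on filters, move those onto the new plates too.

A few extra days of recovery is usually fine, though colonies may be siblings and Cas9 escapers have had longer to grow, so verify the construct in several clones.

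You haven't learned anything about the stronger promoter yet. If both controls give colonies and it alone fails, suspect Cas9 toxicity and return to the old promoter, provided it edited well. Otherwise, try the strong one with a tight switch (theophylline riboswitch B suits Ptrc in Synechocystis), since you need enough induced Cas9 to cut every chromosome copy. If all three fail while the resistant strain grows, repeat the electroporation with fresh cells. Meanwhile, flag that sleeve and ask its owner what's in it.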